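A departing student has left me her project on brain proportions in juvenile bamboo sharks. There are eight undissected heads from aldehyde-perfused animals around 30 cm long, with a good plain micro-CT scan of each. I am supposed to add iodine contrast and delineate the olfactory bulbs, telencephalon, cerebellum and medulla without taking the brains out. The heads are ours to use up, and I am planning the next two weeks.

The decision that matters most comes before any iodine touches these heads: I have to get both lenses out. They look harmless in her scans, but staining makes them dense enough to cause beam hardening. Tissue near the orbits may then read too low, and converting to Hounsfield units would preserve the error. Nobody has given me a figure for that bias, and the evidence is slim, so I will watch for streaking as I go.

For each eye, I will make a short incision along the corneoscleral border, keeping everything damp. After cutting through the ligament and muscle that anchor the lens, I can lift it clear. The rest of the eye remains where it is, sparing the optic nerve any strain.

Opening the cranium is unnecessary. I will pencil in ten days at room temperature in 300 mL per head of stirred aqueous 1% iodine and 2% potassium iodide (w/v), exchanged on alternate days. One head will go first and be scanned at each exchange. It is ready when its slowest region stands out crisply and the interquartile range of grey values there has begun to fall.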